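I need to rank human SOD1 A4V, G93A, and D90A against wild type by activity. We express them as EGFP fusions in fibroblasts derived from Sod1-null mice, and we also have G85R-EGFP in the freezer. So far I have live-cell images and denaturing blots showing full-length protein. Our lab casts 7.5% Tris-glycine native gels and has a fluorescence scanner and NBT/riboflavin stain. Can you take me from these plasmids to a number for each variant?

Your EGFP plasmids will do the job. The tag causes trouble when cells make their own mouse SOD1, which runs close to SOD1-EGFP on these gels and adds clearing without adding fluorescence. That situation calls for tdTomato fusions. Your fibroblasts come from Sod1-null mice, so there is no host SOD1 to overlap and no reason to reclone.

1. Transfect wild type and the three variants in parallel. Add G85R-EGFP as the inactive control, and keep some cells untransfected.
2. After about 48 hours, lyse in cold 100 mM Tris, pH 7.5, containing 0.1% Triton X-100 and protease inhibitors. Spin out the debris and keep the supernatant cold.
3. Cast a 4.5% stacking gel over a 7.5% resolving gel, both at pH 8.8. Do not heat the samples or add SDS.
4. Use your first gel for a dilution series, and choose a load at which fluorescence and clearing both respond linearly.
5. Run each gel at 4°C, using 60 V for 30 minutes and then 125 V for 2.5 hours. Always include wild type.
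6. Scan EGFP fluorescence, stain that gel with NBT/riboflavin, and overlay the images. As a routine check, confirm that the untransfected and G85R lanes have no clearing at the fusion positions.
7. Locate the fusion monomers, dimers, and oligomers, and measure the same set in every lane. Mutants can be largely monomeric, so counting only dimers may miss most of their protein.
8. Divide background-subtracted clearing by the corresponding fluorescence. Then divide each variant's ratio by the wild-type ratio from the same gel.
9. Report the dimer fraction separately, as dimer fluorescence divided by total fusion fluorescence in the lane.

Rank the variants by their normalized ratios across independent transfections. These values describe activity per soluble fusion protein. They depend on copper loading, so a low value does not by itself establish a defect in intrinsic catalysis.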